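"Binding hasn't changed, so the cofactors don't matter." That's tempting when you remove the gene regulators CBP and p300 and find just as much of an introduced protein on chromosomes. But their removal can boost that protein's production, so more molecules may be binding less well.

Or take a sensor that emits light when cells signal DNA damage. Heavy doses of peroxide darken it although the signal is there, perhaps by oxidising the reporting system. Both treatments reach past their intended target into the tools of measurement.

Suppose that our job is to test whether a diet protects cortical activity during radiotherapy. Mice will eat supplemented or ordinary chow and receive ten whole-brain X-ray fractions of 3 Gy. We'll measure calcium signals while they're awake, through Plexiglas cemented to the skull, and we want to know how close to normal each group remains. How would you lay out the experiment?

Ask whether any tool could be exposed along with the animal, because its response would be folded into our answer. Here the window is at risk, as the introduced gene and sensor were. Early evidence says that such a course can worsen its optics, though we can't say how. Even perfectly protected mice might then fall below their baselines and below shams, and we'd undervalue a useful diet.

So finish irradiating before you implant. Define normal with separate, age-matched, unirradiated mice on each diet, in place of pretreatment recordings. Randomise all four groups, fit windows when scalp and weight allow, tentatively 7–14 days after treatment, and image them together around weeks four, eight and twelve.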